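Skimming yeast images, I'd have taken each bright Mmm1 dot for a junction between endoplasmic reticulum and a mitochondrion. Apparently some dots of this tagged tether protein have neither a mitochondrion nor their usual partners, and the reason is unknown. What I take from this reading is that a trusted marker can turn up outside its supposed territory.

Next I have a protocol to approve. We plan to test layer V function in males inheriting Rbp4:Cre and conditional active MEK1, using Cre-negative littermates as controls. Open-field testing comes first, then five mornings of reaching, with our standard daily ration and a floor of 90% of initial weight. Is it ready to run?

Equating Rbp4:Cre with layer V is like equating a dot with a junction, though no mechanism connects them. Anything else the driver touches gets charged to cortex. It does also recombine in liver, and while I could exclude a stray dot, I can't exclude an organ. I might end up calling sickness a motor deficit.

So it needs revising. These mutants have enlarged livers and can die on our standard ration, for uncertain reasons. Liver weight might also hide wasting. I'll substitute free feeding, interrupted only by a 2-4 hour fast before each day's 5-minute session, for both genotypes, with daily body condition checks. Any drop in open-field distance gets written up as possibly systemic.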